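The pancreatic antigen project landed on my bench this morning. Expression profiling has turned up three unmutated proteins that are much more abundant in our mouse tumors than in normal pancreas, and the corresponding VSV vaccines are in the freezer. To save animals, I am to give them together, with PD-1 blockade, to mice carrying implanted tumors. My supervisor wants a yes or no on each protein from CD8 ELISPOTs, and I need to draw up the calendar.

The natural first move is to collect spleens 7 to 10 days after the last shot, at the antiviral peak. That could give me a false no. A self-antigen response from a shared dose can sit below detection then and emerge by day 30.

I will put the verdict at about day 30, judged against same-day mice given blockade and an equal total dose of irrelevant-antigen vector. Anything still blank gets tried alone at full strength. Since support for this lag is thin, an extra day 10 group will show me whether our responses actually rise.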